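How many functions does one mutation remove? Damage the signal-sensing pocket of the defence enzyme ThsA, and it can become active in leaves when it should stay quiet. The sensing domain possibly also restrains the enzyme, so that restraint is lost as well.

Shorten a terminal binding site for 14-3-3 proteins by one residue, and cells also become worse at adding the phosphate that binding requires. A moderate loss of affinity then looks total. The outcomes differ, but both point to one structure doing double duty.

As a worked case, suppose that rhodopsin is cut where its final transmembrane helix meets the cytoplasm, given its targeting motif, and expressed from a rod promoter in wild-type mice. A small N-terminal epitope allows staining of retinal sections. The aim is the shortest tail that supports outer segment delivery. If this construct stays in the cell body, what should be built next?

The tail, like the pocket and the binding site, has a second duty. Besides carrying sorting information, it supplies a flanking lysine that probably seats the helix. Without that residue, rhodopsin is retained in the endoplasmic reticulum. Restoring the whole adjoining segment, helix 8, would return the lysine unnoticed and make the entire segment seem necessary.

The next constructs should therefore restore only the native lysine, once with the motif and once without, because export can depend on having both. Compare them with the bare and motif-only truncations. Expect partial delivery from the combination and little from the others. Only after this comparison should helix 8 be added, to measure what it contributes beyond that single residue.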